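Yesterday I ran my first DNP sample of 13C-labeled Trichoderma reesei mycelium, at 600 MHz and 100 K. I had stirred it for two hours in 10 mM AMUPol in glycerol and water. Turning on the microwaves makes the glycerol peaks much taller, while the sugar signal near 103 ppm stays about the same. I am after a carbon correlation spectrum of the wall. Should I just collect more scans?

More scans would be an expensive fix, since an unenhanced wall needs about 900 times as many as one enhanced 30-fold. Your glycerol shows that the radical and microwaves work. The radical is probably failing to reach the compact wall polymers, and stirring for longer is unlikely to change that.

Remake the sample by grinding. Put about 5 mg of washed, moist mycelium in a small mortar with 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). Work it thoroughly with the pestle for 10–15 minutes, using a timer. Pack about 3 mg, still well hydrated, into a 3.2 mm sapphire rotor.

Back at 100 K, take matched cross-polarization spectra and calculate I(on)/I(off) at 99–105 ppm. Measure the buildup there too. A ratio near 30 and a time of 3–5 seconds suggest you are ready, whereas a low ratio with slow buildup calls for more grinding. The evidence behind these figures is limited to one species, so let your own wall peaks decide when to start the correlation.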